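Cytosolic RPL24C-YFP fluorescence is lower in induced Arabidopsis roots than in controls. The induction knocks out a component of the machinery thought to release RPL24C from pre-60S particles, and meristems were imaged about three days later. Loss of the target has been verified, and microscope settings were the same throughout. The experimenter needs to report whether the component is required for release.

Reporting that release is normal, or faster, could reverse the truth. A decline is the expected behavior of this fusion during a block in Arabidopsis. Its cytosolic signal is high from the outset and includes both free and bound protein, so it can fall while particles retain more RPL24C. Reduced synthesis, degradation and tag effects are possible explanations, but none is established. The decline alone does not prove a block either.

To resolve the question, repeat the induction with YFP-NOG1-1, a normally nucleolar factor thought to be released after RPL24C. Make sure uninduced cytosol is nearly dark, and check shuttling through nuclear retention with 10 µg/mL leptomycin B. At about three days, compare background-subtracted mean cytosolic intensities under matched settings. A rise points to blocked release. Imaging support is limited, so let the variability of your control roots set the cutoff.

Then verify retention using callus harvested six days after induction. Separate cytosolic 60S particles on sucrose gradients and normalize mass spectrometry values to total signal. Report a release defect if RPL24C, NOG1-1 and BUD20 are all enriched over controls.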